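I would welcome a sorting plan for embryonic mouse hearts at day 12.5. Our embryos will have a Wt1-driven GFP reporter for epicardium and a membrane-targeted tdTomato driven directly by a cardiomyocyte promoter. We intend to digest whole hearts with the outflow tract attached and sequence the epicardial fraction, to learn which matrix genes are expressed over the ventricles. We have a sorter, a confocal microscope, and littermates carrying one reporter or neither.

Let microscopy determine your gate. The conventional choice would be to take GFP-only cells and dismiss anything with tdTomato as a doublet. In larval zebrafish, however, some ventricular epicardial cells show weak signal from a membrane-bound myocardial reporter. Dropping them removes part of the ventricular epicardium and probably inflates the outflow tract's share. The evidence is limited and qualitative, and it is an open question in mice, so look in your own embryos.

1. Take confocal stacks of intact, dual-reporter hearts at day 12.5. Look for tdTomato on GFP-positive surface cells, recording the ventricles and outflow tract separately. This step matters most, because dissociation erases each cell's position.

2. Set the sorter's thresholds with hearts from the unlabelled, GFP-only and tdTomato-only littermates.

3. Select live singlets and display tdTomato for every GFP-positive event. Note whether two-colour singlets are rare or form an appreciable population.

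4. If the stacks show red signal on ventricular epicardium, extend the epicardial gate to cover those singlets. This is a workable way of retaining the cells, although its yield and purity against a narrow gate are not established.

5. Collect tdTomato-only cells as your cardiomyocyte reference.

6. Compare the two fractions for epicardial genes such as Wt1 and Aldh1a2 and sarcomeric genes such as Ttn and Myh7. The epicardial sample should be rich in the first set and poor in the second. The check matters because the source of the signal is unknown even in fish. It might be weak transgene expression, or it might be attached muscle membrane, which could bring RNA along. A good result excludes only gross contamination.

If your epicardium shows no tdTomato and two-colour singlets are scarce, use the GFP-only gate. If ventricular epicardial cells do show it, keep them, run the marker comparison, and study matrix genes in that sample.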